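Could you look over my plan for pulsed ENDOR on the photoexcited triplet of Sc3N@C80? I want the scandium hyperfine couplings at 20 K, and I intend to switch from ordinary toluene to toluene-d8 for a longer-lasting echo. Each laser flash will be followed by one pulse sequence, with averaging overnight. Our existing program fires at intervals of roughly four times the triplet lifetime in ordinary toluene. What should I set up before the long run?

Measure the triplet lifetime in the toluene-d8 tube before you fix the laser rate. A deuterated glass may prolong a triplet even when the molecule has no hydrogens. The related Y3N@C80 appears to last about a third longer in deuterated toluene at 20 K. That isn't established for scandium, but four lifetimes leaves no margin, and triplets surviving into the next shot can distort your signal.

1. At 20 K, record echo intensity against delay after the flash, out to about five expected lifetimes. Base this window on the scandium compound, whose triplet is more than ten times shorter-lived than the yttrium one.
2. Fit the fast spin–lattice relaxation separately from the slow decay. The slow time constant is the lifetime, τ.
3. Halve the laser rate and repeat until both τ and the signal per shot stop changing.
4. Record τ together with the temperature, solvent and isotopic composition.

Then run the overnight ENDOR at a rate no higher than 1/(5τ), so that fewer than 1% of the triplets remain at each new flash.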